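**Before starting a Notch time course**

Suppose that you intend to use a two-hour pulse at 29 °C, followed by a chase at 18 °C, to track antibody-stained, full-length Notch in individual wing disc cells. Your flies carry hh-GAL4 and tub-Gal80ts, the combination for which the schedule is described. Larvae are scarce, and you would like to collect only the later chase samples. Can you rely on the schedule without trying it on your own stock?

No. Two hours does give isolated cells with Notch in the endoplasmic reticulum (ER), but later samples alone cannot show that your protein started there.

1. Set aside siblings for no shift, two hours at 29 °C and overnight induction. The first group reveals leakage, and the last shows whether detection works.
2. Stain for the tag and Calnexin, and image from the apical to the basal surface. The early puncta are perinuclear and could be missed or mistaken for endosomes.
3. Correct any leak before continuing, as older protein would confuse the timing. If everything is blank, check the genotype and antibody.
4. Try more time at 29 °C if only overnight discs stain, and less if labelled cells touch, since you need separate, visible cells.
5. When unshifted discs are blank and pulsed cells show ER puncta, chase at 18 °C for 0, 1, 2 and 4 hours.

If you cannot spare larvae for the comparison, use two hours, keep an unchased sample, and time the chase only if its signal lies in the ER.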